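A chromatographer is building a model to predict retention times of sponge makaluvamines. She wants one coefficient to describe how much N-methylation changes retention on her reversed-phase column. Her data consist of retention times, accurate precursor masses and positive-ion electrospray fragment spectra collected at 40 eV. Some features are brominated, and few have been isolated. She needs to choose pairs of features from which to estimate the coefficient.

Each pair must differ by one N-methyl group, so consider what that group does to a spectrum.

Replacing hydrogen with methyl adds CH₂. A precursor of mass M therefore becomes M + 14.0157, and any fragment F retaining that site becomes F + 14.0157. The protonated makaluvamine core accordingly moves from 188.0818 to 202.0975, with another 77.9105 for each retained bromine.

A neutral loss, however, records only what leaves after collision. Methyl-free pyrroloiminoquinones also release •CH₃ and CH₄, apparently through core rearrangement. Selecting by those losses would put unmethylated compounds in the methylated group and distort the coefficient, however accurate the masses.

It follows that she should correct mass bias, then pair features of the same class and bromine count whose precursors and core fragments both shift by CH₂, or which match appropriate reference spectra. Pairs equally explained by O-methyl, S-methyl or side-chain carbon should be omitted.

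The coefficient is the mean of t(methylated) − t(unmethylated), where t is retention time. Because this pairing is unvalidated, she should treat it as putative and test it with authentic makaluvamines A and I.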